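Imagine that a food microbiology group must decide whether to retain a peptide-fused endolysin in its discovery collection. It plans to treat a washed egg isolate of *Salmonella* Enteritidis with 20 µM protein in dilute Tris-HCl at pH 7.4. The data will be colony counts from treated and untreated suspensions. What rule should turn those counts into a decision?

Start with the quantity measured. For buffer b, pH p and time t, the log reduction is

R(b, p, t) = log10(control count/treated count).

Retaining the protein requires convincing killing under some condition. The planned assay measures just one combination of b and p, so rejection assumes that neither matters. For one fusion against one Enteritidis strain, that assumption is false: R stays near zero in Tris at pH 7.4 but rises in HEPES at that pH, or in Tris at pH 8.0. Other fusions need checking, and the check requires no settled mechanism.

Therefore, vary b and p together. Use 20 mM Tris-HCl and 20 mM HEPES at both pH values, with about a million CFU/mL, 20 µM protein and minimal added salt. Since R also depends on t, sample at 0, 3, 6 and 12 hours at 37°C. Each combination needs its own storage-buffer control, and counts only if that control survives.

Retain the protein for formulation testing if killing anywhere repeats in independent cultures. Otherwise, remove it and record the conditions covered.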